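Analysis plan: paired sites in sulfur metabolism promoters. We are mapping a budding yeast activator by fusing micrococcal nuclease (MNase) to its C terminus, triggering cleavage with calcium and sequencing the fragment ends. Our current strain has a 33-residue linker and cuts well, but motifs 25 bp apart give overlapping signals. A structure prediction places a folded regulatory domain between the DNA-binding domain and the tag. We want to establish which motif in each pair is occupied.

The primary analysis will retain the 33-residue linker. Cutting originates from the tagged terminus, which the regulatory domain may hold away from DNA, so a shorter tether could erase the signal without narrowing it. To obtain a different pattern, we will tag the N terminus, again with the long linker, and confirm calcium-dependent digestion on a gel. Occupancy will be assigned using oriented profiles from isolated motifs and mutations of each paired motif. Because evidence on linker length covers few proteins, any shortened construct will be evaluated beside the current strain.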